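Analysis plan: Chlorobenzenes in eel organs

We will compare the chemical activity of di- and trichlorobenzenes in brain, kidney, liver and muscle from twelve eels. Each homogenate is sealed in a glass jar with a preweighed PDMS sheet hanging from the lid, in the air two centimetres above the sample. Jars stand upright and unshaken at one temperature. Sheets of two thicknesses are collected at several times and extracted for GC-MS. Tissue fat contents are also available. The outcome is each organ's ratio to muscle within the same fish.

Polymer concentrations will be calculated in the usual way, as C = A/m, where A is the blank-corrected amount and m is the initial sheet mass.

We considered whether absorbed fat could distort the ratios. That happens when silicone lies in contact with tissue and takes up lipid along with the contaminants dissolved in it. Because this uptake varies among organs without following their fat content, immersed sheets each need a correction based on their own weight gain. Our sheets hang in the headspace. Chlorobenzenes cross the air gap, whereas storage fats and membrane lipids are effectively nonvolatile and stay behind. No lipid correction will therefore be applied.

Sheets will go straight into solvent on removal to limit evaporative loss. We will accept equilibrium when concentrations have levelled off and both thicknesses agree, and we will confirm that sampling removes less than 5% of each analyte.

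For every eel and compound, we will divide the organ's C by the muscle's C. We will report geometric mean ratios with 95% confidence intervals, treating the fish as the unit of replication. A ratio of one indicates equal chemical activity.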